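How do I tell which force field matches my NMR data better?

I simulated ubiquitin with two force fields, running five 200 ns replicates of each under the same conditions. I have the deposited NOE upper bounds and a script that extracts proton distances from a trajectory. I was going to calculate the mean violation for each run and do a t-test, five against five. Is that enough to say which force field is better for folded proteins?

No. An NOE reflects a whole population of molecules, so runs that visit different conformations can each break bounds that they satisfy together. Treat your five runs as one ensemble.

For each restraint, get each run's distance as r = [time average of d^−6]^(−1/6), where d is the instantaneous distance. Then combine the runs as R = [mean(r^−6)]^(−1/6). The sixth power fits because 200 ns far exceeds ubiquitin's tumbling time. Average max(0, R − upper bound) over all restraints, with pseudoatom corrections applied only once.

Now sort the violations by size. If the worst share a residue, check its assignment, since one mistake can decide your winner. Make any justified correction for both force fields, and show the scores before and after. Also drop each replicate in turn, and see whether J-couplings, hydrogen bonds and radius of gyration agree.

That tells you which ensemble fits ubiquitin better. Your t-test cannot see variation between proteins, which can exceed the force-field effect. A general ranking takes dozens of proteins, several metrics and a mixed-effects model with force field fixed and protein random.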